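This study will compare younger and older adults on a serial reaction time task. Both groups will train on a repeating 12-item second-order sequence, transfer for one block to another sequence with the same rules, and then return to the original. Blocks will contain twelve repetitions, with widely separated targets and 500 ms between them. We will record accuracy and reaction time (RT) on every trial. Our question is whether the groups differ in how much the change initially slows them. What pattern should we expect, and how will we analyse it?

**Expectations.** In young adults on this kind of task, anticipatory gaze can start to favour the new sequence after roughly two or three repetitions, and can start reverting as rapidly. RT may therefore peak early in both the transfer and return blocks. We will not assume that older adults follow the same timing.

Any recovery during transfer pulls the block average below the initial cost, and unfinished recovery in the return block shrinks the contrast again. Two equally disrupted groups could thus receive different scores because one adapts sooner. The size of any such RT bias is not established, so we make no numerical prediction.

**Procedure.**

1. We will retain the conventional score, which is transfer RT minus the average of the last training and return blocks.
2. We will plot each group's median correct RT by repetition through those three blocks.
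3. For each participant and block, we will define D as RT in repetitions 1–2 minus RT in repetitions 11–12. To allow for drift, we will calculate D(transfer) − D(training) and D(return) − D(training).
4. If early trials are meaningfully slower, those two values will be our adaptation and recovery scores. Initial cost will be RT in transfer repetitions 1–2 minus RT in repetitions 1–2 of the last training block. We will describe these scores as unvalidated.
5. In that event, any additional contrast using the return block as a baseline will exclude the repetitions before RT plateaus.
6. We will estimate split-half reliability in each group before giving an early score primary status, since short windows are noisy and may contain surprise and some adaptation.

**Reporting.** With precise, flat curves, we will rely on the conventional score. With curves too noisy to interpret, we will use it and state that it may underestimate initial slowing. With clear early slowing, we will present the age comparison on both scores and state whether they agree.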